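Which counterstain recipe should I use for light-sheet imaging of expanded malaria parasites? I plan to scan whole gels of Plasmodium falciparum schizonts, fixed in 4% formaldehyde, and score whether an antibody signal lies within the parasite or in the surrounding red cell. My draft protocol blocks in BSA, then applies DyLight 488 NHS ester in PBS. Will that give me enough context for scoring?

Change the diluent. In plain PBS this dye highlights protein-dense structures such as rhoptries, whereas in 3% BSA/PBS it outlines the red cell, parasite and nuclear membranes, which your scoring needs. Gels that meet BSA only during blocking still give the dense pattern. Stain the expanded, blocked gel with 10 µg/mL dye in 3% BSA/PBS for 2.5 hours at room temperature in the dark. A different species, stage, dye or fixative would call for trying both diluents on pieces of one gel first. For these schizonts, put BSA in the dye solution.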